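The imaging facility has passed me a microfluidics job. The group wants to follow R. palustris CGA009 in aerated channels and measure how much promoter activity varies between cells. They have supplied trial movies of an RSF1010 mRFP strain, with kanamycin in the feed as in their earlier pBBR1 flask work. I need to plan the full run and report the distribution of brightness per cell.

Cells growing in antibiotic do not necessarily carry the plasmid, whether they sit in a flask or a channel. I could easily report plasmid loss as promoter noise. Their earlier work doesn't cover this construct, since kanamycin maintains pBBR1-mRFP but can leave under one copy per chromosome with RSF1010, just as it can with lacZ on pBBR1.

I'll request the same reporter with gentamicin resistance, insulated from marker transcription, and start at 300 µg/mL. That default has little replication behind it, so I need to check it here.

I'll feed each drug to wild type in the device and time the arrest. Then I'll recover cells onto antibiotic-free plates and wait ten days. I want growth to stop promptly and permanently.

For both RSF1010 versions, I'll extract total DNA from mid-exponential cells under matching conditions. With qPCR standard curves at 90–110% efficiency, I'll divide marker copies by chromosomal dxs copies and reject any version below one. I'll also count dark cells by flow cytometry across independent transformants, since even a good average can conceal a sizable dark minority.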